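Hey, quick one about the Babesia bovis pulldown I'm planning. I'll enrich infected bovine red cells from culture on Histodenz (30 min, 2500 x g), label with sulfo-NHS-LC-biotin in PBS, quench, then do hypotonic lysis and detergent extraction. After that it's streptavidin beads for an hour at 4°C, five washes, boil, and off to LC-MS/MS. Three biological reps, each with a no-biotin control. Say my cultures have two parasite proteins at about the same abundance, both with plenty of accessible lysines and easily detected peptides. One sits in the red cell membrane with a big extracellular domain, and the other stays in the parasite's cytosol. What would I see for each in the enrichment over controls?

I'll start with what the reagent can reach. Sulfo-NHS-LC-biotin is charged, so it labels an extracellular domain readily but crosses intact membranes poorly. Even if infection makes the red cell more permeable, the parasite's own membrane still shields its cytosol, and quenching precedes lysis.

Could enrichment or labelling rupture red cells and release parasites? Some probably will, but a freed, intact parasite exposes only its surface. Its cytosolic protein gets labelled only if the parasite also becomes leaky. With equal abundance and similar detectability, matching the surface protein would take damage to a large share of the parasites, whereas my rough expectation for a healthy preparation is a few percent. That could make very abundant internal proteins prominent, but it shouldn't erase the difference within this pair.

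I'd expect the red cell membrane protein to be strongly enriched, and the cytosolic protein to be near background or weakly enriched, with much lower intensity. Because even trace labelling can give a large ratio over an empty no-biotin control, I'd compare recovered intensities as well as fold changes.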